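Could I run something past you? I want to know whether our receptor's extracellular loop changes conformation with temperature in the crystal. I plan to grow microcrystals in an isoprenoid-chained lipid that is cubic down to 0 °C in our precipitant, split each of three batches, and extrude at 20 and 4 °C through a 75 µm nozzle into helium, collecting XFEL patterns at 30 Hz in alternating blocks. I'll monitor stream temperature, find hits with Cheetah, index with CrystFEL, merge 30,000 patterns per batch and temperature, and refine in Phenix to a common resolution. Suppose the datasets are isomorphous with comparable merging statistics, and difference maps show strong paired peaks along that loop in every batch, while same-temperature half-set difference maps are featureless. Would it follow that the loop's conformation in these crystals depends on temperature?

Let's ask what else could put paired difference peaks along one loop. The first candidate is the lipid, because cooling an ordinary monoolein phase can turn it lamellar or crystalline and stress the embedded crystals. Here we have a lipid that stays cubic to 0 °C in the actual precipitant. We are also extruding into helium, which avoids the severe evaporative cooling of a vacuum, and monitoring the stream, so the two temperatures should be close to what we intend.

Could the warmer stream dry more and repack the crystals? Dehydration sufficient to move a loop would usually change the unit cell, and our datasets are isomorphous. Radiation damage is another weak candidate. Femtosecond pulses largely outrun atomic motion, normal extrusion supplies fresh material between shots at 30 Hz, and both temperatures receive the same exposure. Alternating blocks spreads beam and detector drift across both conditions, while splitting each batch keeps growth history out of the comparison.

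Next we should consider noise and model bias. Serial data consist of partial reflections, but 30,000 patterns is a reasonable number, and the featureless half-set maps test the noise directly. With fewer patterns, they should be noisier than the full comparison. Comparable merging statistics and a common resolution argue against a difference in data quality, and imperfect phases are unlikely to create strong positive and negative pairs along the same loop in three batches. That pairing also suggests displacement or shifting occupancy, since reduced vibration alone would mostly sharpen density in place. Lattice contacts, or a buffer whose pH shifts on cooling, might shape the response, but your claim concerns these crystals and does not specify a mechanism.

So yes, with those results we could conclude that the loop's conformation in these crystals depends on temperature between 4 and 20 °C. I am quite confident that the risk of an artefact is low, and I would go ahead as planned.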